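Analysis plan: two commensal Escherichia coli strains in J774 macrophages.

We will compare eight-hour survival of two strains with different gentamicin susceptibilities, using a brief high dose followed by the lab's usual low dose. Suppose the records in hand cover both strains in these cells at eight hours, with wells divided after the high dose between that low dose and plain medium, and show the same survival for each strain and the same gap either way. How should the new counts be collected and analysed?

Each final colony count reflects how many bacteria enter the macrophages, how they fare afterwards, and any effect of antibiotic left in the medium. That last contribution matters for two Burkholderia species in mouse bone marrow-derived macrophages, where low-dose kanamycin reduces both counts and makes the more sensitive species seem the inferior survivor.

The appropriate check in another system is to compare each strain with and without the continuing dose. Our records supply exactly that, for the same cells, dose and endpoint. Since neither survival nor the gap changes, keeping gentamicin is reasonable under these conditions.

We will infect with matched inocula, apply the brief kill, wash thoroughly, and lyse baseline wells. The other wells will stay in the usual low dose until lysis at eight hours. For each strain, we will divide the final count by its baseline, then compare the log ratios, paired by independent experiment. The protocol will proceed unchanged, and a reproducible gap will be reported as a difference in survival in J774 cells.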